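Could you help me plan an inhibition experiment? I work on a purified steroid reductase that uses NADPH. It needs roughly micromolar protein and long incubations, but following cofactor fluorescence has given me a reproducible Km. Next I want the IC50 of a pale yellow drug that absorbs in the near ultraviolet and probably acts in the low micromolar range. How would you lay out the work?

The usual choice would be to reuse your fluorescence assay and subtract blanks, but that can fail even with a sound Km. Your drug probably dims NADPH, and inhibited slopes will be so small that blanks may decline faster. Recalibrating at each dose cannot make those negative rates positive, and your enzyme concentration is already too near the expected IC50 to raise much. Measure the product by GC-MS, where background is essentially absent.

1. Verify that your substrate yields one product, and obtain an authentic standard.
2. Run a time course to find an interval over which product accumulates linearly.
3. Set up triplicates with enzyme, NADPH and 0.1–100 µM drug. Include uninhibited controls with equal solvent, and blanks with drug but no enzyme.
4. Warm for three minutes at 37 °C and start with substrate a little below Km.
5. Stop each tube after your chosen interval with 200 µL cold acetonitrile. You can then store them at −20 °C.
6. Add an internal standard such as methyltestosterone and spin down the protein. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
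7. Dry the extract and heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
8. Use a nonpolar column and make sure substrate and product separate. Calibrate product/internal-standard area ratios with 1/x weighting, quantifying only peaks with signal-to-noise of at least 10.
9. Confirm that blanks lack product, divide product concentration by time, and convert to percent of the uninhibited rate.
10. Fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor.

This advice rests on one enzyme, substrate and inhibitor combination. Read fluorescence during your pilot and analyse those same samples for product to see whether yours behaves similarly.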